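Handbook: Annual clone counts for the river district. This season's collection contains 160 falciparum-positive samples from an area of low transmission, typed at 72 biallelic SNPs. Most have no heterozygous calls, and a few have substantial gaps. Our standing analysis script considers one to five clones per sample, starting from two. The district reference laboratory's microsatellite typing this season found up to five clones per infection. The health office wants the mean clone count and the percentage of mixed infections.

Run the standing script unchanged. THE REAL McCOIL's categorical method can give very high counts to homozygous samples at low transmission when maxCOI lies far above anything locally plausible, especially for samples with many missing or minor-allele calls. Here the limit of five already equals the independently observed maximum, so there is no excess headroom to remove.

1. Load the calls, keeping missing values distinct from homozygous ones. A failed assay says nothing about how many alleles were present.
2. Confirm that each locus has calls from at least 20 infected samples. This is the default minimum, and uninfected people do not count towards it.
3. Fit the categorical model with maxCOI at 5 and M0 at 2. Do not tighten the cap just because most samples look single, since that would conceal the complex infections known to occur here.
4. Produce the routine quality table of missing, heterozygous and homozygous minor-allele fractions. It lets a reader see what supports each count.
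5. Compare each sample's heterozygous fraction with the average of 1 − p^m − (1 − p)^m over its called loci, where p is allele frequency and m is the estimate. Expect only approximate agreement, because the formula assumes unrelated clones.
6. Complete the routine repeat runs with another starting value and a neighbouring cap, comparing individual estimates. Guidance on caps comes from simulations, and this checks it on our own material. Five stands unless samples reaching it have heterozygosity supporting more clones.
7. Calculate the mean by adding the individual estimates and dividing by the number of samples analysed. Calculate the mixed percentage from the share estimated above one.
8. Send both figures to the health office, recording the settings and the microsatellite result. This allows next year's analyst to choose the limit by the same rule.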